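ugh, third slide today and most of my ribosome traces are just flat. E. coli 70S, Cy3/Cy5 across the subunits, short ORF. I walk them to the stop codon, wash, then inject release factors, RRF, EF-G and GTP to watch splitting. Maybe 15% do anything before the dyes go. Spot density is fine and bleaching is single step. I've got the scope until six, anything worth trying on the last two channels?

My best guess is that most ribosomes never reach the stop codon or never release their peptide, so RRF has nothing to split. Near 20°C, your dyes may also be bleaching first, since ribosomes can wait tens of seconds after release before rotating, even with plenty of RF3.

In the first channel, record the walk using fresh ternary complexes, EF-G and GTP. Few FRET cycles means the problem is upstream of termination. Then inject fresh factors, around 1 µM each of RF1 or RF2 (matching your codon) and RF3, 10 µM RRF, 2 µM EF-G and 1 mM GTP, plus 1 µM IF3 to prevent rejoining. Use fresh oxygen scavenger, lower power and 500 ms frames for about six minutes to outlast that wait and slow splitting. Warm to 30°C if you can.

If that stays flat, give the last channel 1 mM puromycin for five minutes before the recycling mix. Rescue points to incomplete walking or release, while no rescue suggests inactive ribosomes, RRF or EF-G.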